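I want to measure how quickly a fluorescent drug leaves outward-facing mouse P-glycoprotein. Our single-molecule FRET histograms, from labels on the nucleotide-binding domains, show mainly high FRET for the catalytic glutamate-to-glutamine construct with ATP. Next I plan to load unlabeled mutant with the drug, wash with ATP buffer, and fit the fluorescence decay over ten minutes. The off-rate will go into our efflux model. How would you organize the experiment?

First establish that the protein stays closed that long, or your off-rate may include escape during inward-facing intervals. A mostly closed mutant can still reopen as often as wild type.

Return to FRET and compare the mutant with wild type, with and without 1 mM orthovanadate, after preincubation with drug and 5 mM Mg-ATP. Measure occupancy and bleach-corrected closed lifetime under your wash conditions, retaining ATP and any vanadate. Evidence that vanadate closes this protein is conflicting. Require clearly longer closures than in untreated protein: even a fifteen-minute lifetime keeps only half continuously closed through your assay.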